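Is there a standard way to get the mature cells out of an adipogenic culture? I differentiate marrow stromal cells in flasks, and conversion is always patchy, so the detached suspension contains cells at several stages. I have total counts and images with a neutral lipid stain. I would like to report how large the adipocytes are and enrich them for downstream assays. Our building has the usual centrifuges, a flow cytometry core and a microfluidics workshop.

Keep both the pellet and everything above it until you have seen where your adipocytes went. Skimming works for mature fat cells from tissue, but cultured ones may sink. With OP9 induced for six days, expect all stages at the bottom, spanning roughly 7–40 µm, with plenty over 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can give floating adipocytes. The cause of the difference is unknown.

Work in this order.

1. Before centrifuging, mix well and put a little suspension aside.
2. Give the rest a gentle spin. Look for lipid-rich cells with nuclei at the surface, in the liquid and in the pellet.
3. Count and measure the pelleted cells against the unspun sample. If those over 30 µm are depleted, look higher in the tube. Free oil suggests that some burst.
4. Use size plus droplet appearance to call a cell mature. Your stain alone will mislead you, as it also labels many small cells.
5. If you get a floating layer, collect and wash it, which can give around nine-tenths purity or better. If the adipocytes pellet, or you want a particular size range, use gentle size separation. Ask the workshop about deterministic lateral displacement, which steers big cells sideways through a micropillar array. With OP9, budget for losing less than a tenth that way, whereas a conventional sorter can cost half the large cells at 10 psi and virtually all those over 30 µm at 20 psi.
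6. Calibrate the array on your cells. For OP9, 42 µm gaps and a one-fifteenth row shift cut at about 19 µm. Stir and filter what goes in, then gently spin down what comes out, as it is diluted about fortyfold.

The evidence on pelleting is qualitative and mostly from OP9, and even a clean floating layer may leave adipocytes behind. Repeat the unspun comparison whenever you change line, differentiate longer or use denser medium.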